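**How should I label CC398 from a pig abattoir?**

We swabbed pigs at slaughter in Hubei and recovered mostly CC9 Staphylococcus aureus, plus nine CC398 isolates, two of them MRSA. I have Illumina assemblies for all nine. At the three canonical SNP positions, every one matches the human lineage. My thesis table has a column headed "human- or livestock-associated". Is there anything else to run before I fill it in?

**Best answer:** Yes, run a tree with Chinese animal genomes in it. Your result excludes only the classic Western livestock lineage. China has another animal-adapted clade, containing pig MRSA, whose SNPs read as human, so your result is what I would provisionally expect from Hubei pigs.

1. Combine your assemblies with international references and regional animal, worker and patient genomes. Keep methicillin-susceptible references, or you will discard most of the relevant clade.
2. Mask recombination and infer a core-genome phylogeny.
3. Annotate host, SCCmec, resistance genes and scn, chp and sak.
4. Write "regional livestock" for isolates that group firmly with Chinese animal isolates and lack a complete immune evasion cluster. Look for tet(L) as support, and don't require the classic clade's tet(M).
5. Write "human-associated" for those within human clades, which generally keep those immune evasion genes. Otherwise write "unresolved".

No single gene settles it. Few Chinese farm CC398 MRSA have been sequenced, so check that hosts and gene content agree around your two.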